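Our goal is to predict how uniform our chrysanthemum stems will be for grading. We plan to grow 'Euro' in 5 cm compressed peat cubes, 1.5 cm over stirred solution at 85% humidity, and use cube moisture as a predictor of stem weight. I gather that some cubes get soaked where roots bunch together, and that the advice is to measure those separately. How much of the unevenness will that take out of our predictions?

I can't give you a fraction. Separate measurement exposes a moisture spread that one mean hides, from under 30% by volume in some new transplants to over 70% with bundles. Whether that spread tracks stem weight is something your harvest must show.

Leave the cubes seated and score their roots as not immersed, separate or bundled. Measure moisture in spares from each class, early and once established, noting class frequency and age. Then compare stem weights between classes, and base your grading forecast on those weights and frequencies.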